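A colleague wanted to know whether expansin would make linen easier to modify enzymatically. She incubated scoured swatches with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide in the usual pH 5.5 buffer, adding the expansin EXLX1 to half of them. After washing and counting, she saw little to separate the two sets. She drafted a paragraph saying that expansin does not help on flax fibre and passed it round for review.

The boost that an expansin gives to incorporation depends on pH, and it can vanish where the enzyme alone works fastest. For HTG that is pH 5.5, whereas EXLX1 tends to help most near 4.5 and moderately at 6–6.8. Her paragraph therefore claims more than these swatches can show.

She should repeat the comparison at pH 4.5, 5.5, 6.0 and 6.8, giving at least three swatches expansin and three its storage buffer at every value. She needs to verify pH in complete mock mixtures and stop all reactions while incorporation is still linear. Once inactivated-enzyme counts are subtracted, she should tabulate both the fold change and the absolute gain in rate for each pH, because a weak baseline exaggerates the former.

Any responsive condition then deserves a dose series, an expansin-only control and a challenge with excess albumin, which tests whether added protein merely keeps HTG from sticking to the fabric.

Linen may behave differently, since the evidence covers just one crude protein pair. For now, she can write only that she detected no enhancement at pH 5.5.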